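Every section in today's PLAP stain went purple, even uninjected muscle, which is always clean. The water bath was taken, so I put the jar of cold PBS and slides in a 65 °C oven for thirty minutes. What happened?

Most likely the slides never got hot enough to inactivate the endogenous alkaline phosphatase. Air transfers heat much more slowly than water, so a jar of cold PBS can still be well short of 65 °C after thirty minutes in an oven. The tissue's own enzyme then survives and turns the substrate purple, even in uninjected muscle.

Next time, preheat the PBS in the water bath and check that it reads 65 °C inside the jar. Add the slides and start your thirty minutes once the temperature has recovered. If the oven is all you have, warm the PBS to 65 °C in a microwave or on a hotplate first, then stand the covered jar in a beaker of equally hot water in the oven. Levamisole at about 1 mM in the substrate is useful insurance, since it inhibits the endogenous enzyme in muscle while largely sparing PLAP.

Before using more valuable sections, run two spare uninjected slides, one properly heated and one unheated, alongside a heated known positive. If the unheated slide looks like today's and the heated negative is clean, you have your answer. If that negative still turns purple, extend the heating to an hour and make fresh NBT/BCIP, developing in the dark. Deteriorated substrate tends to leave haze or crystals on the glass too, whereas endogenous activity follows structures such as capillaries.

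Reheating today's slides won't remove the precipitate. Strongly positive fibers may still stand out, but I would stain adjacent sections for any counting or figures.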